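## Surface CD63 can persist when release is blocked

When you measure primary granule release from neutrophils, you usually expect surface CD63 to track released myeloperoxidase (MPO). It does not always do so. In mouse HoxB8-derived neutrophils infected with *Yersinia pseudotuberculosis* for an hour, YopH without the other main effectors blocks MPO release while CD63-positive cells remain at about half the uninhibited level.

CD63 still works as a proxy with the effector YopE alone. Both readouts fall partly in parental cells and further in cells lacking SKAP2. Both also rank YopH above YopE as an inhibitor in parental cells. Wild-type bacteria hold both at resting levels.

CD63 also travels on other vesicles, which may keep moving when granule release stops. However, MPO rises only about twofold on stimulation, against four- to sixfold for CD63 intensity, so it could miss residual release. The mismatch also rests on separate assays, at 20 bacteria per cell for MPO and 30 for CD63.

Measure released MPO alongside CD63, because the pair reveals disagreements that CD63 alone hides. Take both from the same wells so that doses match. Treat MPO as a cross-check, since it isn't established that it ranks treatments more accurately.

## Resting CD63 shifts too

Knocking out SYK, BTK, PLCγ2 or SLP-76 lowers resting surface CD63 without lowering total CD63. After stimulation, these cells have less surface CD63 than controls, yet their fold rise over their own baseline is comparable or greater.

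Give each knockout or treatment its own unstimulated baseline, which separates a low starting level from a smaller fold response. Report the absolute increase too, because a normal fold rise from a low baseline can hide a smaller response.

If baselines differ, start by staining permeabilized cells for total CD63. The stain is informative when parental cells read clearly above background. A similar or higher total in the perturbed cells then rules out a shortage of the protein. Confirm the shift in an independent knockout, because a single clone can mislead.

## Deciding whether CD63 is enough

It isn't established whether the mismatch and baseline shift extend to primary neutrophils, kinase inhibitors or soluble stimuli, so check your own system. Measure both readouts for a control and a few treatments, each with and without stimulus, in three independent experiments. Subtract each baseline and calculate inhibition relative to the control's increase.

Keep separate baselines wherever resting CD63 shifts. If inhibition agrees between the readouts, use CD63 for those conditions. If it differs beyond noise, confirm with a second cargo, such as elastase, and base your claims about release on the cargo.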